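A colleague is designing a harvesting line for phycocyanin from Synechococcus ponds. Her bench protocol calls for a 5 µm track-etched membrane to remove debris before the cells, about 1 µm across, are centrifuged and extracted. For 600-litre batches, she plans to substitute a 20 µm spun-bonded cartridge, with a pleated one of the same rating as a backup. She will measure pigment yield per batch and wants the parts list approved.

The prefilter should change. Both kinds of 20 µm cartridge lose a third to a half of cultured Synechococcus, whereas her much finer membrane passes nearly all of it. A loss like that would take the pigment with it and could be mistaken for poor pond productivity.

She should start with 35 µm pleated polypropylene, which can give about 90% recovery. Whether that carries over to her supplier's product and a full batch of pond water needs checking. She should pump a counted suspension of her strain, in pond water, through the entire line at working flow and full volume. Using flow cytometry, she should divide the total cells in the final harvest by the total fed in, doing this two or three times with the membrane as the reference. The missing cells may be lodging among the fibres, but this count reveals a shortfall wherever it occurs.

If recovery is clearly below the membrane's, she should try a coarser grade, or another product, and recount. Approve one 35 µm cartridge now, and order spares once it matches the membrane.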